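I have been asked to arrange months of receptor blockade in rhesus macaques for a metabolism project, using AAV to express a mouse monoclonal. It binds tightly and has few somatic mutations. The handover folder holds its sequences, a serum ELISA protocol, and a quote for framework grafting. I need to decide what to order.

The grafting can wait. It risks affinity, and the familiar failures involve heavily mutated HIV antibodies, which may predict little about mine. I will order unchanged variable domains on rhesus IgG1-LS, silencing effector function because I only want blockade, with three miR-142 target sites in the cassette. A few seronegative animals will receive intramuscular AAV9 at 3 × 10^12 genome copies/kg without immunosuppression. Since I am extrapolating from one depleting antibody, I will check durability myself, revisiting grafting if rising anti-drug antibodies accompany collapsing serum levels and lost blockade.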